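When you condition a tethered insect to bright patterns on a black background, pattern height can decide whether you see any memory. In heat conditioning of Drosophila in a flight simulator, color memory is strongest with patterns about 20° above eye level, and near zero at eye level or 20° below. Memory for bars differing in vertical position also depends on elevation. The usual checks miss this: spontaneous pattern discrimination shows no clear change with elevation, and flies trained with low color bars avoid the heat yet show no memory afterward. Centering patterns at eye level can therefore make capable animals look unable to learn. Suspect the layout when good avoidance vanishes once the heat is off.

The effect depends at least partly on where the pattern falls on the eye, so head pitch matters too. Tilting the head up 20° impairs memory for well-placed color bars. One possible explanation is that some eye regions draw more attention during learning. Alternatively, elevation may affect how well flies express what they have learned.

1. On black, center color bars (40° wide and 20° high) 20° above the eye's equator. For bars differing in vertical position, put their average elevation at +10°. Both peaks are approximate.
2. Account for head pitch. One workable method is to set each head to 0° under a scaled eyepiece, with the clamp oriented as it will be in the rig.
3. These angles are known for young females of one wild-type strain viewing backlit printed patterns, so check other animals or displays before trusting either these angles or eye level. Train interleaved groups with level heads and identical patterns at 0° and at the raised position, and compare their preference with the heat off. If neither shows memory, a workable search is −20° to +30° in 10° steps, with separate animals at each elevation.
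4. Confirm the chosen elevation in fresh animals.

Memory for bar orientation shows no clear dependence on elevation, so +20° is only a first guess there. On white backgrounds, the upper-field advantage is not seen for bars differing in vertical position, so choose the height by a pilot that includes lower positions. Check untrained preference in that pilot, because attraction to the lower bar can overwhelm training on white, especially at eye level. For color or vertical-position learning on black, raise the patterns and account for head pitch before concluding that your flies cannot remember.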